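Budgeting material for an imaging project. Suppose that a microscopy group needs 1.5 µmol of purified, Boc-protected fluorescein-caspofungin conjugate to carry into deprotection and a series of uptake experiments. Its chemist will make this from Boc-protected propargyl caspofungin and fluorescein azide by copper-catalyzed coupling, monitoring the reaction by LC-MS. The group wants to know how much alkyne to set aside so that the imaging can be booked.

Any such budget depends on the coupling yield, and here that can depend on a ligand. It is tempting to assume that a protected peptide will click efficiently, but this one can deliver nothing with copper and ascorbate alone. With 2,2′-bipyridine, an isolated yield near three quarters is attainable.

The alkyne required equals the target amount divided by the fractional yield, so 1.5 ÷ 0.75 gives 2 µmol. Using 3 µmol leaves a margin. Combine it with 6 µmol of azide in 375 µL of DMF. The best catalyst loadings remain open, but 0.6 µmol of copper(I) iodide, 0.6 µmol of bipyridine and 1.2 µmol of sodium ascorbate are a reasonable opening choice. Allow four hours at room temperature.

Laboratories differ in what they obtain, so spend another 0.2 µmol on a proportionally scaled reaction lacking only the ligand, and compare conversions by LC-MS. The group should reserve 3.2 µmol, include bipyridine in the preparation, and book the microscope once the conjugate is in hand.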